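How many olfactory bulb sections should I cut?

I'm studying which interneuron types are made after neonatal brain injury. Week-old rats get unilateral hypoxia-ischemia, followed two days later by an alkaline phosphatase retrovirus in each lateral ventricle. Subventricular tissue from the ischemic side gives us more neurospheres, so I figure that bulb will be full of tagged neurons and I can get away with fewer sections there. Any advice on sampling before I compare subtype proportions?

Budget for more sections on that side. Sphere yield can climb because rare, resistant stem cells expand. Your virus mainly enters the much commoner dividing progenitors, which are vulnerable to ischemia, so expect it to tag fewer founders.

Support for this is narrow and doesn't establish your bulb yield. Test it by taking several brains two days after injection and counting tagged cells in the subventricular zone and migratory stream. Call the ischemic-to-intact ratio R, and cut about 1/R times as much ischemic tissue. A ratio of one third would mean triple the material, possibly requiring more rats. Run hypoxia-only shams to see whether the intact side is a fair reference.

Once the neurons mature, get a fresh R from the bulbs. Multiply it by each subtype's ischemic-to-intact ratio of proportions to obtain the change in number, and publish both measures. A subtype can gain share while losing cells. If R has dropped since the early harvest, investigate survival, expansion and migration. Altered proportions may also reflect which founders lived to be infected.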